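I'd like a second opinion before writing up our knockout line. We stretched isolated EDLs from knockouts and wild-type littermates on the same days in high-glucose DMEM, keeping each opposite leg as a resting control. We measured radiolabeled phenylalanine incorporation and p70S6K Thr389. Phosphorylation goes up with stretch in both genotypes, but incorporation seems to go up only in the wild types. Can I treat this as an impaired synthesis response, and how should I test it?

Your two readouts come from different stages of the response. The blot records a kinase acting on its target, whereas the counts record amino acid actually built into protein, so one can move without the other. A bath can cause that split: Krebs-Henseleit buffer, even supplemented with glucose and amino acids, can permit stretch signaling with no detectable gain in synthesis. You used high-glucose DMEM, however, which is the appropriate medium, and your wild types respond in it. Go ahead with the genotype comparison.

Express each muscle's rate as cpm per mg protein, divided by the product of medium cpm per nmol phenylalanine and labeling hours. Fit genotype, stretch and their interaction, with mouse as a random effect. The interaction is the test you need, because significance in one genotype and its absence in the other does not establish a difference. Show resting rates as well.

If the interaction supports a smaller increase in knockouts, report that their synthesis response is impaired although stretch still raises Thr389 phosphorylation.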